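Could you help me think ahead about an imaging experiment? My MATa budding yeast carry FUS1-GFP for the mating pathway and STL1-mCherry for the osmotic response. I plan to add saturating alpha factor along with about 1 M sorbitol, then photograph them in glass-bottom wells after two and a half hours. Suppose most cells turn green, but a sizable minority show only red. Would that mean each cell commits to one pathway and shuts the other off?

Calling that a switch could mean presenting dead cells as a signaling state. When log-phase MATa cells get 1 M sorbitol and 10 µM alpha factor together, about a third die within two hours. Death can also give a spurious signal in red fluorescent protein assays, so a cell that is red without being green may not be reporting either pathway.

Here is how I would settle it.

1. Use 0.75 M KCl with 10 µM alpha factor, added together. Expect roughly fivefold less death, though some remains. Copy the recipe as it stands, since it differs from the sorbitol one in both chemistry and osmotic strength, and the reason it spares cells is unresolved.

2. Count deaths in your own strain under the combined treatment. Stain samples with 0.01% (w/v) methylene blue before treatment, at two hours and at your 150-minute endpoint, and score blue cells as dead. Include the sorbitol mixture if you want to interpret images from it.

3. Remove dead cells from the analysis by a criterion independent of GFP and mCherry. For example, take the fluorescence images first, then stain and revisit the same fields. Don't discard cells just for lacking green, because osmotic stress delays mating reporter induction in living cells too.

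4. Give the reporter-free parent strain the same treatment, leave it unstained, and image it with your mCherry settings. Any new red signal in those wells is an artifact.

5. Recount the red-only class among living cells. If it disappears, it was no evidence for a switch. If it persists and is brighter than the reporter-free control, follow those cells for longer to see whether green is merely late.

Run the KCl version with these controls first, and base any claim about commitment on the cells you have shown to be alive.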